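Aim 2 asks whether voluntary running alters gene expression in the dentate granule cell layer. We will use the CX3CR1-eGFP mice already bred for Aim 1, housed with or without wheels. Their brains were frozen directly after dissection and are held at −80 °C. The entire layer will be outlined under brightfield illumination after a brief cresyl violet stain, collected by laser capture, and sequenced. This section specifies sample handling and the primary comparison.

We will process the brains as ordinary fresh-frozen tissue. Sucrose perfusion and an overnight sucrose soak, without fixative, matter when cells must be located by soluble eGFP, which usually looks faint after plain freezing. Our target is recognized by stain and anatomy, so reporter brightness has no bearing on collection. Sections will be stained, dehydrated and captured under the usual RNase-free conditions, with RNA integrity checked on the remaining tissue. We will then compare gene counts between runners and controls, treating each mouse as one replicate and controlling the false discovery rate.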